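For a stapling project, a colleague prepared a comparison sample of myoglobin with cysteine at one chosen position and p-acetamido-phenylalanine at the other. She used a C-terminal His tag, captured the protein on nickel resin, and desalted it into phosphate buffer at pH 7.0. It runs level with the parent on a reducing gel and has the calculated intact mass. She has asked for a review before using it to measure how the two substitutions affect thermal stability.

Use the preparation as it is and proceed to the melting curves. There is no reason to reclone it or change columns.

The purification route would deserve attention if the residue were chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. With those electrophiles, His-tagged material recovered from nickel can contain dimers and oligomers that make a sound site look poor. The sensible default for them is untagged expression, ion exchange and an overnight incubation near pH 8.5.

Her residue is the plain acetamide. It has neither a chloride leaving group nor a reactive double bond, so it cannot link chains in that way. Migration level with the parent is exactly what an unstapled control should show. An alkaline incubation would have no staple to close, while the tag does useful work by excluding chains that ended at the amber codon.

She should check the heme spectrum, then melt this sample and the parent at matched concentration, buffer and heating rate. The difference between their midpoints estimates the effect of the two substitutions without a crosslink.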